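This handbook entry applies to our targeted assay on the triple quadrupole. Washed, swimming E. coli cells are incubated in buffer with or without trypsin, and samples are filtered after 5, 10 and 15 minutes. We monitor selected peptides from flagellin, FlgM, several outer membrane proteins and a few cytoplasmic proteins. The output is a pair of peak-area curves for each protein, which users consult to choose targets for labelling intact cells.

1. Digest every filtrate with fresh trypsin for about 20 hours, so that intact proteins also register.
2. Mark secreted targets before subtracting curves. Trypsin can change their release or recovery, so FlgM may appear only with treatment.
3. Compare each curve with elongation factor Tu and ribosomal proteins, because lysis also releases protein.
4. Record treatment-only secreted targets as showing "protease-dependent recovery". A blank control does not establish surface location, whatever the detector.
5. Confirm such targets by staining intact cells, since the evidence for this effect is limited and its cause unresolved.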